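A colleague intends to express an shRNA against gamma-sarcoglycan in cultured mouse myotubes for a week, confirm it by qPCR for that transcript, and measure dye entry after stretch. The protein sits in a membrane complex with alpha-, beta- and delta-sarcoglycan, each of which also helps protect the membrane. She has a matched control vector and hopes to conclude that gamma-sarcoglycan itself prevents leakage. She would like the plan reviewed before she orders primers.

The primer order is too short for that conclusion. Leaky myotubes with little gamma-sarcoglycan mRNA would look the same whether they lacked one subunit or several.

A knockdown can reach well beyond its target. Rbp RNAi in Drosophila larval motor neurons roughly halves the mRNA of its partner unc-13, strips about two-thirds of Unc-13A from active zones, and lowers cac and Rim transcripts. Whether this shRNA does anything comparable in muscle has to be settled in her own cultures.

She should run alpha-, beta- and delta-sarcoglycan beside the target and an unrelated gene, using efficiency-corrected qPCR against two stable references. She needs enough independent transductions of each vector to detect a loss of 30–50%. A nonsignificant difference will not clear a partner unless its confidence interval also excludes a meaningful drop. She should then quantify staining for each partner at the membrane.

If the partners hold, gamma-sarcoglycan becomes her leading explanation. If any falls, she should describe a combined perturbation. I would approve the plan once the three primer pairs and the staining are added.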